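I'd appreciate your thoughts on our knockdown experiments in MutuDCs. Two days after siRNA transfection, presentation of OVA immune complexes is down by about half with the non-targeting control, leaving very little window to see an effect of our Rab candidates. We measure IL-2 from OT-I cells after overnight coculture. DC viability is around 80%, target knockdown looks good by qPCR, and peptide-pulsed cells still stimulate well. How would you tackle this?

The transfection is most likely activating your MutuDCs. Maturation reduces antigen uptake while preserving peptide presentation, which fits your results.

Compare untreated, reagent-only (or pulse-only) and two different non-targeting siRNAs. At 48 hours, measure CD86, CD40, FcγRs and fluorescent immune complex uptake alongside presentation.

- If only the siRNA groups mature, suspect RNA sensing. Titrate down to 10 to 25 nM for lipofection and use 2′-O-methyl-modified duplexes. If just one control misbehaves, replace it.
- If the mock also loses presentation, delivery is activating the cells or disturbing their endosomes. Halve the lipid and wash after four hours, or use gentle electroporation. Waiting until 72 hours may help too, provided knockdown holds at the protein level.
- If activation markers and uptake are normal, check for fewer DCs or lower MHC I, both of which saturating peptide can hide. Replate equal live numbers just before adding antigen and titrate peptide from about 1 pM to 1 nM.

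Once the control recovers, titrate the immune complexes and work on the rising part of the curve, with B2m siRNA to show that you can detect a loss. Use low-passage cultures that have never overgrown, as MutuDCs activate easily.

If two rounds don't restore the window, move to lentiviral CRISPR, with two guides per Rab and a week's rest after selection, so that delivery effects have subsided.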